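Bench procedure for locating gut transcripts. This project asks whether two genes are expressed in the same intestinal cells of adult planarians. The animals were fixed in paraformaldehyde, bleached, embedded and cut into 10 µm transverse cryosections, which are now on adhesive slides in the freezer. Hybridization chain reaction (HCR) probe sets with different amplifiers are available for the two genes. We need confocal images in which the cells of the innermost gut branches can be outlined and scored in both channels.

Follow the standard slide protocol. When a planarian is stained whole, its interior tends to be faint, and DEEP-Clear S1 is worth adding because it improves depth and brightness where proteinase K mainly improves depth. In a 10 µm section, even the innermost gut lies within about a cell's width of the solution, so that obstacle is absent.

1. Thaw, dry and rehydrate the slides, then permeabilize as usual. Drying helps the sections stay attached.
2. Prehybridize and apply both probe sets at 37°C in a humid chamber, because evaporation raises background.
3. Carry out the normal 37°C probe washes to strip off poorly matched probes, then rinse in SSC with detergent.
4. Equilibrate in amplification buffer and add 60 nM of each snap-cooled hairpin overnight at room temperature. The separate amplifiers keep the two signals distinct.
5. Wash, counterstain nuclei and mount in Fluoromount-G, which preserves HCR fluorescence.
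6. Score overlap in single optical planes, since projections can merge neighbors. Use no-probe and single-probe slides to recognize autofluorescence and bleed-through.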